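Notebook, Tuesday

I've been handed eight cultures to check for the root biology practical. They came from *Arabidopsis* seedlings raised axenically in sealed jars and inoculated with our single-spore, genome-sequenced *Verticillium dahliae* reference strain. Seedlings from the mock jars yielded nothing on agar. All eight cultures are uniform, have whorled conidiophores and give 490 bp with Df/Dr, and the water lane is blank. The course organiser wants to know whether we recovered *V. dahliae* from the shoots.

My first question is what else could have made these bands. With isolates from field or nursery plants, I would worry about *Gibellulopsis nigrescens*, which has a similar appearance, overlaps in hosts and can amplify with Df/Dr. Some other *Verticillium* species can amplify as well. For an unknown like that, I would hold the name until I had placed its ITS sequence among authenticated references and excluded *V. longisporum*.

These seedlings, though, grew axenically in closed jars, and the only fungus put in was a strain whose identity is already settled. There was no soil or resident flora to supply a lookalike. The empty mock plates and uniform colonies give me no reason to suspect contamination either. The PCR only has to recognise a known fungus coming back out, and it can do that. Sequencing would repeat what we know about the inoculum.

I'll read the gel in the ordinary way and record all eight as reisolated *V. dahliae*. I'll file the image with the strain number and tell the organiser that recovery succeeded.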